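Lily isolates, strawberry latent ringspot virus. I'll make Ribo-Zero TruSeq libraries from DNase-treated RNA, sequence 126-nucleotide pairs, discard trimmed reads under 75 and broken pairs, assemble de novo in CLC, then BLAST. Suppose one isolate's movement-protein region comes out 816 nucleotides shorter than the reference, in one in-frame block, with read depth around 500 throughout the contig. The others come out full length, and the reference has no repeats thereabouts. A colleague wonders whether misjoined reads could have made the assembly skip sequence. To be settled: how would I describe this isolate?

I'll follow the missing 816 nucleotides from the plant to the contig and ask where they could have been lost. DNase and ribosomal depletion have no plausible way to remove one internal block and join its flanks. Reverse transcriptase can jump, but that usually gives a minority of chimeras, and it would have to happen in nearly every molecule of just one isolate. Trimming discards reads, which could leave a coverage gap but would not create a junction.

Could the assembler have skipped it? A false join generally needs a repeat or a thin, spurious overlap. The reference has no repeats there, the other isolates assemble fully, and depth stays near 500. With 126-nucleotide reads, a false junction should show a sharp dip with clipped reads on either side, and the omitted sequence should turn up in another BLAST hit. Even coverage across the join makes misassembly very unlikely. I can document that from the existing data by displaying the junction-spanning reads and mapping against the full-length reference, which would also reveal any minor intact population.

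I would describe this isolate as a strawberry latent ringspot virus variant whose predominant RNA2 carries an 816-nucleotide in-frame deletion in the movement-protein coding region, predicted to remove 272 amino acids while preserving the downstream polyprotein reading frame. I'd give the coordinates against the reference. RT-PCR across the junction would be simple independent confirmation, but I expect it to agree. Whether the shortened protein still supports movement remains untested.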